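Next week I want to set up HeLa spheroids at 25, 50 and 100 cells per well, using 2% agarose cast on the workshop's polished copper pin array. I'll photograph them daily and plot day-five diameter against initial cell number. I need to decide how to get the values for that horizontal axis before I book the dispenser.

My three doses are only ceilings on what the spheroids will start with. Walls cast on copper can catch something like a tenth to a half of the cells, and most of those are still up there three days later. Polishing doesn't guarantee clear walls, and my daily photographs would be focused too low to show the problem.

So I need to look up the walls. For each dose, I'll count test dispenses and seed about five extra wells. Around two hours in, and again the following day, I'll focus gradually from lip to floor and tally cells that aren't in the aggregate. Delivered minus tallied goes on the axis. I'll list the seeded number separately and note when I counted. Borrowing a percentage won't do, since my wells could lose much or almost nothing.

Essentially clear walls will mean I can plot the delivered counts. Otherwise I'll plot the subtracted values, and if heavy losses persist overnight, I'll try air-shaped agarose wells next to the cast ones and inspect both the same way.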